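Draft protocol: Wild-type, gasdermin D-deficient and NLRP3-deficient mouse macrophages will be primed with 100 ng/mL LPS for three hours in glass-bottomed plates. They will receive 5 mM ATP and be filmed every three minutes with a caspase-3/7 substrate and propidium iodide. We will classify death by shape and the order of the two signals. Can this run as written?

Comments: Death is being judged partly by appearance, which misleads if a treatment changes appearance independently. Curcumin, for example, dims the tracer DiD in shared droplets by an unknown mechanism, mimicking poor uptake.

In gasdermin D-deficient macrophages, the corresponding risk comes from nigericin. That ionophore can swell cells with active apoptotic caspases, probably osmotically, although findings vary and its users should check. Your protocol contains no nigericin. With ATP, these cells shrink and fragment while wild-type cells swell, and your NLRP3-deficient wells already cover ATP's own blebbing. Go ahead.

1. Add both dyes two hours before stimulation.
2. Record a baseline, add ATP and film immediately.
3. Score swelling with simultaneous signals as lysis, since pyroptotic cells also cleave the substrate.
4. Score shrinkage and fragmentation with clearly earlier caspase signal as apoptosis.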